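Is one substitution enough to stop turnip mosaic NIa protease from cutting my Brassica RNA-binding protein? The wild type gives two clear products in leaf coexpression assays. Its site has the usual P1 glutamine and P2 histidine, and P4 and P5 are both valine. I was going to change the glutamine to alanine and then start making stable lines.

It may not be. Renumber your mutant with the cut shifted one or two residues each way, looking for valine at P4 and a small P1′. One residue upstream, your P5 valine becomes P4 and the new alanine becomes P1′, so the protease may cut after histidine despite the missing glutamine.

Change both P2 and P1 to alanine, then check the registers again. This shift is inferred from only one protein, so compare both mutants with wild type in leaves and confirm that the fragments disappear before making lines.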